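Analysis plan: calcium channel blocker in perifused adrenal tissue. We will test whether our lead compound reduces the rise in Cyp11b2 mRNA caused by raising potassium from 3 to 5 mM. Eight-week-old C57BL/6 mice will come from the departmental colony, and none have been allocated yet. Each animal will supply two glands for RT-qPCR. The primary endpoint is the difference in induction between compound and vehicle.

Only females will be allocated. Ninety minutes at 5 mM K+ roughly doubles Cyp11b2 mRNA in female fragments, whereas male fragments are expected to stay flat, leaving nothing to block. Pooling equal numbers could halve the apparent effect. Evidence on males is thin, so any extension to them will require its own stimulus pilot, with female positive controls and separate analysis.

Mice will receive a diet below 0.02% potassium overnight, a step whose necessity is untested. Quartered glands will equilibrate at 3 mM K+ for 30 minutes, then receive compound, vehicle or 10 nM tacrolimus for 60 minutes. With treatment continuing, one gland per mouse will move to 5 mM for 90 minutes while its partner stays at 3 mM.

We will calculate ΔΔCt as stimulated minus control reference-normalized Ct, compare it between groups, and report fold change as 2^(−ΔΔCt). Group size is provisionally six.

Inhibition will be interpreted only if vehicle shows induction, expected near −1 cycle. Tacrolimus should abolish it. Absent induction will prompt checks of sex and diet before any change of stimulus.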